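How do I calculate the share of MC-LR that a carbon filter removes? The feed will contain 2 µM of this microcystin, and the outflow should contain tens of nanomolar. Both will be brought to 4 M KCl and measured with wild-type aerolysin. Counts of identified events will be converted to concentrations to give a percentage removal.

A quick calculation would rest on an unreliable feed value. At 2 µM, MC-LR gives two-level blockades that hinder identification and often leave the pore blocked, so the counts cannot be trusted.

Dilute the feed fortyfold to 50 nM, keeping 4 M KCl. Record the outflow before and after dilution at the same salt and voltage, and use the weaker solution if the proportion of stepped or uncleared events drops. Multiply each calibrated concentration by its dilution factor. Then report removal as 100 × (1 − outflow/feed), using only recordings with single-level events that clear.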